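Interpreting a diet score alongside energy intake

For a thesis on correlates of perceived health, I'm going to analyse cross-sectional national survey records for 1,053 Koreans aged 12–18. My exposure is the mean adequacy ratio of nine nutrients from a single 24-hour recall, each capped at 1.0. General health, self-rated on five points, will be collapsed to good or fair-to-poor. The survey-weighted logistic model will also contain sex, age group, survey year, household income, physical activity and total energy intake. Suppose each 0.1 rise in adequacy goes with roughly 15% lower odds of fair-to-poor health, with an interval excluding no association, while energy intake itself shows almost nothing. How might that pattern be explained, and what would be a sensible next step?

If this result proved misleading despite a well-behaved model, I would look first at something it never saw, namely mood. Stressed or depressed adolescents may both eat worse and rate their health lower. However, if distress multiplies the odds of poorer health by roughly 2.5, its prevalence would have to fall by around 15–20 percentage points per 0.1 of adequacy, at equal energy, income and activity, to explain everything. That is implausibly steep, so modest attenuation is more likely than disappearance.

The single recall is the other blind spot. Day-to-day variation generally weakens associations, while energy adjustment partly absorbs general under-reporting, so it is an unlikely source of the whole effect.

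The likeliest explanation is that perceived health tracks diet quality more than quantity. With energy held constant, higher adequacy means more nutrient-dense food and fewer shortfalls. Calories mix together growth, body size, activity and reporting error, so their flat coefficient is unsurprising. Next, I would fit the nine nutrient ratios separately, with the same covariates, to see whether the association is broad or concentrated in a few. Add stress and depressed mood as a sensitivity analysis if they were recorded, and report an association whose causal direction needs longitudinal data.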